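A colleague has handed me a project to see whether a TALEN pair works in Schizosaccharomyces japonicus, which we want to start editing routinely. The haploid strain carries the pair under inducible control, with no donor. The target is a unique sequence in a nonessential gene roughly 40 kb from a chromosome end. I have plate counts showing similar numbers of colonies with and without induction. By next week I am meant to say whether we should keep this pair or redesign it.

The usual reading would be that no killing means no cutting, but that assumes a broken chromosome cannot be rescued. In S. pombe, a break near a dispensable end can heal in nearly every cell. Degradation runs roughly 20 kb inward to a repeat, which recombines to acquire a new end, and the target disappears. I cannot assume that S. japonicus does the same, but my counts cannot exclude it.

I will check for essential genes between the target and the telomere. If I find none, I will search inward to the first essential gene for repeats shared with other ends. The deciding experiment is qPCR across the target during the first hours of induction, normalized to an uncut locus, with an inactive pair as the control. If cutting is efficient, we keep the pair. I will also map several survivors by PCR over tens of kilobases inward and sequence the junctions.

For future killing assays, I will put the target internally, between essential genes and away from flanking direct repeats, and verify that cutting there is lethal.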